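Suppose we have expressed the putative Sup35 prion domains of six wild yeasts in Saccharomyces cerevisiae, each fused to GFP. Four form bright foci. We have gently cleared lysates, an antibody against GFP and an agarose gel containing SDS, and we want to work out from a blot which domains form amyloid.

A smear requires polymers that both survive SDS and enter the gel. Familiar prions meet both conditions unheated, then dissolve on boiling. Tougher amyloids partly survive boiling. Some enter only after boiling, perhaps because heat fragments oversized assemblies, although evidence is sparse. Thus either treatment alone can miss amyloid, and demanding collapse to monomer rejects the toughest examples.

The procedure follows. Divide each lysate in 1% SDS, boil half for seven minutes, and leave half at room temperature. Run both, and count a polymer smear in either as evidence of amyloid.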